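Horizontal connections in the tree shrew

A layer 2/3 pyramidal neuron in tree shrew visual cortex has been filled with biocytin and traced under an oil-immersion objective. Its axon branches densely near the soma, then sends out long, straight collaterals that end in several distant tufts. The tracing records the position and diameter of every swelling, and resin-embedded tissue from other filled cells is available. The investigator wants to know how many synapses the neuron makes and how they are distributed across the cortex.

Count the tufts and the straight segments linking them separately, and give each its own conversion from swellings to synapses. One synapse per swelling is an unsafe rule because a bulge holding mitochondria but no vesicles can look like a bouton. In superficial pyramidal cells of cat primary visual cortex, almost every swelling in a terminal cluster is synaptic, but only about half of those on linking segments are. A raw count nearly doubles the output between clusters.

1. Assign each stretch of axon to a branched, bouton-rich cluster or a sparsely beaded link, and total the swellings in each. State the smallest size accepted, since the conversion probably depends on it.

2. Calibrate for the tree shrew. The cat values rest on limited horseradish peroxidase material and may not carry over to another species or label. Choose swellings by light microscopy from both compartments in several cells, spanning all counted sizes. Follow each completely through serial electron micrographs, looking for vesicles and a postsynaptic density.

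3. Calculate p as synaptic swellings divided by all swellings examined, including those without synapses. Compare cells before pooling. If boutons often make several synapses, use mean synapses per swelling instead.

4. Calculate S = N × p for each compartment, where N is its swelling count, and add the results. Pending calibration, use the cat values of about 1 for clusters and 0.55 for links, labeled as provisional. Include both myelinated and unmyelinated links.

5. Repeat with linking fractions of 0.4 and 0.7 until you have your own interval. The real uncertainty may be wider.

Report both compartments alongside the sum. Where tufts dominate, the total will barely move, although estimated output to the intervening cortex falls substantially. The adjustment concerns synapse number and gives no reason to treat the remaining contacts as weaker.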